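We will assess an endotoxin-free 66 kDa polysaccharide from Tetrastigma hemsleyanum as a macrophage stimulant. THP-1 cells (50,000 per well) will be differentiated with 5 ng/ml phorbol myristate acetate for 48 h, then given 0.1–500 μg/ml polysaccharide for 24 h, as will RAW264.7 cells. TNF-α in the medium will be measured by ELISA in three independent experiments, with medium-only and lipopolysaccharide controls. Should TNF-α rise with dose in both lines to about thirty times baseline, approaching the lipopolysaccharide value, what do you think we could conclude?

Let's first ask whether cell number could produce a thirtyfold rise. Differentiated THP-1 cells barely divide, so 50,000 stay near 50,000. RAW264.7 cells double roughly every 12–18 hours, giving three- to fourfold growth in a day, but the controls grow too. Even one extra doubling buys us only twofold, whereas we would need about five. Killing doesn't explain it either, because TNF-α is mostly made on demand and there is little stored for dying cells to spill. Much of it also appears within the first six hours or so, before numbers can diverge far. Toxicity at 500 μg/ml would more likely flatten the top of our curve.

Next, could we be hitting a ceiling? Stimulated cultures can reach several ng/ml, while many ELISAs top out near 1 ng/ml, so we dilute into range. Saturation would compress the rise and could exaggerate the resemblance to lipopolysaccharide, but it couldn't create the response.

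Since the material is endotoxin-free, we could conclude that it stimulates dose-dependent TNF-α secretion in both human and mouse macrophage-like cells, with a 24-hour output approaching that of our lipopolysaccharide control. That doesn't establish equal potency per microgram, identify the receptor or show activity in vivo.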